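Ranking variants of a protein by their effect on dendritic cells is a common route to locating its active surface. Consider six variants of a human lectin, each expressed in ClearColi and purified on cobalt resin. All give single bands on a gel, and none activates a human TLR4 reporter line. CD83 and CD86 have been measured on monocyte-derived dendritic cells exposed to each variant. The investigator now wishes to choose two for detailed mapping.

Treat every variant with polymyxin B resin and repeat the measurements before ranking. TLR4-negative preparations can still contain bacterial stimulants, probably lipoproteins, whose activity this resin can strongly reduce. Mix each milligram with 200 µl of washed resin for 8 hours at room temperature.

Support for these conditions is limited, so titrate treated and untreated protein at equal concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Look for buffer-level signal at your working dose. Cells lacking the additions may barely register these contaminants, despite detecting synthetic lipopeptides well.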